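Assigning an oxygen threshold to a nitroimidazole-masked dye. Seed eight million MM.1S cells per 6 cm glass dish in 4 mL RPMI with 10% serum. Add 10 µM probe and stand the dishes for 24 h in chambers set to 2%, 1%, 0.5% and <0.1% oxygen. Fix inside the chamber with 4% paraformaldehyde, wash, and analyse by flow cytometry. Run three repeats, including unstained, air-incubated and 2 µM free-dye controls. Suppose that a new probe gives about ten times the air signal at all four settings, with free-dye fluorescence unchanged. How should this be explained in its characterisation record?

The signal depends on oxygen at the cells, so the first step is to follow oxygen from the chamber to the dish floor. Four millilitres in a 6 cm dish is about 2 mm deep, and MM.1S cells settle at the bottom. Glass supplies nothing from below. At a rough respiration rate of 2 × 10⁻¹⁷ mol per cell per second, eight million cells need a concentration drop of about 50 µM across the unstirred medium. A 2% atmosphere supplies only about 20 µM at the surface, and 0.5% about 5 µM. Respiration would have to be several times slower to keep the cells near even the highest setting. They probably become nearly anoxic in all four chambers, whereas air, supplying about 200 µM, leaves them oxygenated.

The probe then enters the cells and is reduced to a radical, which either returns its electron to oxygen or goes on to release dye. Over 24 h, probe exhaustion could also flatten differences between settings. That is possible, but it would require extensive conversion even at 2%, which oxygen depletion would itself encourage.

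Released dye can escape into the medium or be lost during fixation and washing, so the cytometer counts only the retained fraction. The unchanged free-dye control argues against oxygen-dependent brightness or retention, but says nothing about oxygen at the cells.

The record should state that the probe gives roughly tenfold activation in dense, oxygen-limited cultures, with its threshold undetermined. The plateau most likely represents four versions of the same near-anoxic exposure and does not establish activation at 2% oxygen. The series should be repeated with roughly twentyfold fewer cells in shallow, pre-equilibrated medium, using gentle agitation or gas-permeable dishes, with oxygen measured at cell level. A shorter incubation should confirm that the signal is still rising when it is read.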